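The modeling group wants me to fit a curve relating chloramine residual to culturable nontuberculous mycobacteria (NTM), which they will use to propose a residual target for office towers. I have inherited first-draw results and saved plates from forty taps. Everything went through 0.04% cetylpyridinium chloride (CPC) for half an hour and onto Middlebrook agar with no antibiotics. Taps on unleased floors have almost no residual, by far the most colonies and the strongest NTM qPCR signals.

The unleased floors will determine my slope, and those are the counts I trust least. Water without disinfectant can build up so many bacteria that CPC survivors outnumber NTM on the agar ten to one or worse. Cleaner taps should yield mostly NTM. The error would thus track my predictor and exaggerate the slope. Matching qPCR offers no protection, as both populations can thrive in idle pipes.

Before fitting, I will obtain heterotrophic plate counts, resampling if necessary. Values in the thousands per milliliter would worry me, although that is only a rule of thumb and identification is the real check.

For every tap, I will subculture a random tenth or more of the colonies for MALDI-TOF, using bead beating, a mycobacterial library and a known mycobacterium as control. I will sequence unmatched isolates and log failed regrowth separately. My response variable will be presumptive CFU/L multiplied by that sample's confirmed NTM over isolates analyzed.

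Low adjusted values beside high qPCR could reflect masking, so I will mark those cultures as compromised and show the fit with and without them.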